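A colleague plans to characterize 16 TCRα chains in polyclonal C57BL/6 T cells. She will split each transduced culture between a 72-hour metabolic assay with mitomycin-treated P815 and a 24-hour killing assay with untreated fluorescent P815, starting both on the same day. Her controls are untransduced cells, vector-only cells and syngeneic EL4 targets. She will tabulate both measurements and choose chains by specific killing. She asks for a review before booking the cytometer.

The plan is sound. The risk in this kind of work arises when metabolic proliferation against P815 is used as a gate, so that only responders are tested for cytotoxicity. Such a gate excludes about half of the chains that confer killing. A screen of that design needs H-2d splenocytes alongside the tumor, with a pass in either assay sufficient to advance.

Her design has no such gate. Every culture is split at the start, all 16 chains receive a killing test, and that test determines her choices. A chain with a flat metabolic response will still be identified if it kills. Adding splenocytes would cost animals and plates without bringing one more chain into the killing assay.

Her controls also cover the decision. Untransduced and vector-only cells show how much killing occurs without an introduced chain, and EL4 shows whether a chain also attacks a syngeneic tumor. She should book the cytometer and proceed as written.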